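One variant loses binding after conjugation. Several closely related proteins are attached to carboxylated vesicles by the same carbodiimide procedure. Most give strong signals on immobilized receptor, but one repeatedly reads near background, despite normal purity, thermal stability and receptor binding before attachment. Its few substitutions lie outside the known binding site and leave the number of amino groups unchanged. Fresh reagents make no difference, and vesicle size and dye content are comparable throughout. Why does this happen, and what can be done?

Most likely, this is a coupling artifact: less of that variant is attaching, or its binding face is hidden. Even with identical lysines, a few substitutions can erase the signal, probably by changing nearby lysine reactivity or how the protein approaches the negatively charged surface.

To compare variants, attach the whole panel through one site away from the binding face. Add the same terminal Avi-tag, biotinylate with BirA, remove free biotin and load onto one batch of neutravidin vesicles. A terminal cysteine to maleimide-PEG lipid is another option.

To diagnose or salvage the current conjugate, compare calculated isoelectric points, since a lower one can reduce yield. Then separate vesicles from free protein by flotation or size exclusion and measure protein per lipid, alongside a working variant.

- If loading is low, screen coupling from pH 4.5 to 6.5 in about 10 mM buffer with sucrose replacing salt, aiming 0.5 to 1 unit below the isoelectric point. Activate with EDC/sulfo-NHS in MES first, and allow longer at low pH. For very acidic variants, try plain NHS, which makes the surface less negative.
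- If loading is normal, an altered charge patch or relocated lysine may turn the binding site toward the membrane. A PEG spacer or a different coupling pH may restore access.
- If EDC is present with the protein, it may also modify carboxyls or crosslink that variant. Check soluble binding after mock treatment, and remove EDC before adding protein.

Either way, compare variants at matched surface density, because multivalent binding can fall steeply with a modest drop in loading. After random coupling, orientation may still differ, so confirm differences with uncoupled protein.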